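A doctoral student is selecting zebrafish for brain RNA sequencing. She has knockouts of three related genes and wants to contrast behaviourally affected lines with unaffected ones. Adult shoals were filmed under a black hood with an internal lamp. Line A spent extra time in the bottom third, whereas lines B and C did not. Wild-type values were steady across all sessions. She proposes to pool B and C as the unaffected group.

**1. Why might her sequencing contrast mislead?**

The labels describe only behaviour under a hood. B or C might stay on the bottom when exposed, putting affected brains in her reference group. Either might also favour the surface when enclosed, which bottom-only scoring can miss.

**2. Would finding that wild types ignore the hood justify her labels?**

It would not. Wild types can swim alike in both arrangements while a mutant's severe phenotype disappears in one. Every line needs its own comparison.

**3. What should she do before collecting tissue?**

She should film every genotype both hooded and uncovered at the centre of the room, matching tank, water depth and brightness. Fresh shoals of ten get five minutes to settle and ten on camera. For each third, with shoals as replicates, she estimates D = mutant − wild type and tests D(exposed) − D(enclosed). "Unaffected" requires intervals excluding a meaningful effect in both settings. Because evidence for masking rests on one gene family, she should cross-check her labels with single-fish novel tank tests.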